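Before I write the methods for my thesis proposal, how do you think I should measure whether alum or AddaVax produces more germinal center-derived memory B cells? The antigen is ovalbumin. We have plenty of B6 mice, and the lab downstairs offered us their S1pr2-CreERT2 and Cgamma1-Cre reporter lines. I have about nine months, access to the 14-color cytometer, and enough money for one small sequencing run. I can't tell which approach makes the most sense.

I'd use S1pr2-CreERT2 reporters. Both drivers can label activated cells that never enter germinal centers (GCs), but Cgamma1-Cre also depends on cytokines that adjuvants can change.

Immunize eight mice per adjuvant intramuscularly with 10 to 20 µg ovalbumin, plus three adjuvant-only controls each. Gavage 5 mg tamoxifen on days 6, 9 and 12. At six weeks, count reporter-positive CD19+ CD38+ GL7-negative cells in draining nodes and spleen, using ovalbumin probes in two colors. Compare absolute numbers, then repeat once.

Neither probes nor later tamoxifen reliably exclude GC-independent memory, so base your conclusions on IgM-negative IgD-negative cells. Including unswitched GC memory would take an H2B-mCherry division reporter cross, probably too slow for nine months.

Start breeding now and pilot the staining in B6 mice. If specific cells are too scarce, enrich magnetically or use NP-ovalbumin. Should breeding stall, CD73, CD80 and PD-L2 in B6 mice give a rough proxy. GC-independent labeling may not be substantial in every model, so check by using the sequencing to compare BCR mutations in switched and unswitched labeled memory for each adjuvant.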